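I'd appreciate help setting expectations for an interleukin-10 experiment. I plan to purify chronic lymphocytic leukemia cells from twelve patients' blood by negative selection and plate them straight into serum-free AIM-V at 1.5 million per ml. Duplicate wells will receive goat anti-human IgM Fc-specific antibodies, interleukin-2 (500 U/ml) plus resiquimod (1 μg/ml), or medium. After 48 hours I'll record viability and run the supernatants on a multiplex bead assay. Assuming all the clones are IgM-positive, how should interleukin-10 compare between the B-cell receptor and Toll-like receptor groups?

Let's sketch what each stimulus delivers. Resiquimod activates TLR7 in these cells, driving NF-κB and cytokine production, and raises CD25, which helps them respond to interleukin-2. That is a strong, sustained stimulus. B-cell receptor ligation alone is generally a weaker inducer of interleukin-10.

We should ask whether the anti-IgM might simply fail to engage the cells. Fc-specific antibodies recognize the mu constant region, which is accessible on membrane IgM, and bivalent binding crosslinks it. Soluble IgM could soak up the reagent, but we have purified cells in serum-free medium, and their own secretion should be small beside a usual dose of roughly 10 μg/ml. Wholesale failure is therefore unlikely.

We can still expect uneven signaling. Some clones, especially IGHV-mutated ones, are anergic, and intact goat IgG may dampen responses through FcγRIIb. Both would widen the expected gap without reversing it. An early phospho-ERK measurement would identify the weak responders if we want to explain individual results.

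Could survival account for the difference instead? A severalfold cytokine gap would need a comparably large gap in live cells, which is unlikely at 48 hours and would show in our viability readings.

So we should expect clearly more interleukin-10 with interleukin-2 plus resiquimod in most patients, plausibly severalfold or more as a rough estimate. Anti-IgM should give levels near or modestly above medium, varying by clone. We can run the experiment as planned and describe it as a comparison of these two stimulation regimens, since interleukin-2 contributes to the Toll-like receptor arm.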